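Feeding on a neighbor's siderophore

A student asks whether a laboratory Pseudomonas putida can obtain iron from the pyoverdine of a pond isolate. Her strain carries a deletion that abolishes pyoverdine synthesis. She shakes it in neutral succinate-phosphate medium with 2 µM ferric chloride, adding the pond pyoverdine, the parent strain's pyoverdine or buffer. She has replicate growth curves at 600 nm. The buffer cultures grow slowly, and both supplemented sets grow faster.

Most people would simply compare growth with and without the supplement, and that is the right analysis here.

The choice of iron salt can mislead when the question is whether pyoverdine stimulates its own production. In neutral phosphate, ferric chloride can leave untreated cells making so much pigment that an inducer appears inhibitory. Such experiments need a repressed control, which fresh ferrous sulfate can provide. This strain, however, cannot make pyoverdine, and the measured response is growth. There is no background synthesis to reverse the comparison. Poorly available iron is useful here, because it gives a usable siderophore something to improve.

Keep the ferric chloride data. For each culture, plot the natural logarithm of blank-corrected optical density against time and fit the slope during exponential growth. Compare these rates among treatments, counting each independent culture as one replicate and reporting confidence intervals. The parent's pyoverdine serves as the positive control. A reproducible gain over buffer with the pond pyoverdine supports the conclusion that the strain can use it to obtain iron.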